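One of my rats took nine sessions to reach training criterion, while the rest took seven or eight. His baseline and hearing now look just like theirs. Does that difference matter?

No, that doesn't matter. Nine sessions against seven or eight is ordinary variation, and someone has to be last. If your criterion requires consecutive good sessions, a single distracted or less thirsty day would account for the gap.

What counts is that he met the same criterion and that his baseline and hearing match the others, because those are what you'll compare his later results against. Keep him in, assign him to a group by the same randomization as everyone else, and carry on with the usual schedule. He doesn't need extra training or separate analysis.

Just record his sessions to criterion along with the rest, and report the range as seven to nine.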